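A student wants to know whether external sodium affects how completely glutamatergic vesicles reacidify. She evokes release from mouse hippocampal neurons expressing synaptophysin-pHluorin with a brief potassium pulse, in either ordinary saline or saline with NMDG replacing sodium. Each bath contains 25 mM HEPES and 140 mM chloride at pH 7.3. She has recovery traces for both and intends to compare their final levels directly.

Fluorescence reports luminal pH, and the fall in pH roughly equals net protons delivered per volume divided by buffer capacity. When chloride is replaced, delivery is thought to stall, so trapped buffer determines the endpoint even with HEPES matched. That would call for varying both HEPES and the substitute anion.

Here both baths contain 140 mM chloride, so that limit on delivery is absent, and matching HEPES is appropriate. She should normalise to the end of stimulation, fit F(t) = P + (1 − P)exp(−t/τ), and compare the plateau P across cultures as intended.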